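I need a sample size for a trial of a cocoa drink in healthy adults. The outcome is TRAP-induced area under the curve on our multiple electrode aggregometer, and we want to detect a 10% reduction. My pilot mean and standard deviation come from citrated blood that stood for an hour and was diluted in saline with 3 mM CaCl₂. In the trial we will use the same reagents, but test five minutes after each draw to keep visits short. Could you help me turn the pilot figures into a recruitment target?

Settle the diluent first, because your pilot figures will not transfer. Calcium boosts rested citrated blood, but at five minutes that TRAP response is roughly 30% lower. Plain saline shows no such early loss and apparently overtakes it.

For your schedule, use 154 mM NaCl alone. Since the evidence is limited, repeat the pilot with both diluents on split samples at five and 30 minutes, checking the paired differences and their confidence intervals.

Then use the five-minute saline mean and standard deviation (SD). For parallel groups, 80% power and two-sided 5% significance, you need about 16 × [SD ÷ (0.10 × mean)]² participants per group.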